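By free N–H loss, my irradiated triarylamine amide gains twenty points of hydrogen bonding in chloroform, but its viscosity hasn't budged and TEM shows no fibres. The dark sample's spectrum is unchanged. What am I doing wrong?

You're probably counting all the lost free N–H as amide-to-amide bonding. Irradiating triarylamines in chloroform produces radical cations and chloride, so that band can shrink without any fibres forming. A few percent of radicals could explain all twenty points, apparently by associating with neutral molecules and altering their spectra too, so subtracting the radical fraction won't correct it. I'd consider these causes in order:

- Oxidation changes the band's position and intensity, while chloride binds N–H directly. Add tetrabutylammonium chloride, about 0.1 to 1 equivalent, to a dark sample, and oxidise another with a little NOSbF6. If either mimics your spectrum, the twenty points needn't mean stacking.
- Photolysis is consuming the compound. Shake with aqueous ascorbate, dry, and compare with the dark sample by TLC or NMR. New products call for shorter exposures and a UV cut-off filter.
- The bonding is real, but the aggregates are small. Bonding 20% of the N–H groups can mean mostly monomers and dimers, which neither viscosity nor TEM would reveal. Try higher concentration, cooling or adding methylcyclohexane.

Start with the spectra you have. Amide association should give bands near 3290 and 1655 cm⁻¹, whereas chloride binding leaves the carbonyl largely free. A very broad band near 3200 cm⁻¹ and a sharp one near 1566 cm⁻¹ point to oxidised species, so don't count those as bonding. Positions may differ for your compound, so scan to 1100 nm over an irradiation series and see whether these bands and the N–H loss track the radical cation absorption near 820 nm.

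If it remains ambiguous, compare dark and freshly irradiated samples by SAXS. Until then, report the result as loss of free N–H intensity, meaning a bonding gain of at most twenty points and possibly none.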